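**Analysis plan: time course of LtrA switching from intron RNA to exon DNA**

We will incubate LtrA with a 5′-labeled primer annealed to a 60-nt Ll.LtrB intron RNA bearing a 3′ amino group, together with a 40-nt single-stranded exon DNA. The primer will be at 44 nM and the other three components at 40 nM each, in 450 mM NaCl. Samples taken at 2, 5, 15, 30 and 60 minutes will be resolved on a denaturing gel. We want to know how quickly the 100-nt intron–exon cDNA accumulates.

1. Run a parallel time course without exon DNA, and load matching time points on the same gel. LtrA switches to the end or interior of a second donor RNA even when the donor is amino-blocked, giving 90–110-nt cDNAs with no exon sequence. Clone sequences establish that these products exist, but not how abundant they are. A growing 100-nt band could therefore reflect two reactions. The control applies whether the enzyme gets past the block or uses broken or incompletely blocked RNA.

2. Measure the 90–110-nt region in every lane. Calculate apparent percent switching as 100 times that signal divided by the signal from all extended primers. To follow accumulation, also express it as a percentage of the whole lane.

3. Compare the paired lanes at each time, since a clean early control does not vouch for later samples. Where control signal is negligible, accept the gel measurement.

4. Where it is appreciable, excise the band from the complete reaction, amplify it, clone it and sequence the clones.

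5. Align every read to the primer, the exon and the full intron RNA, including internal positions. Confirm that each segment can be assigned to a source and that intron–exon junctions can be distinguished from intron–intron junctions. Only exon-containing products count as switching to the exon.

6. Multiply each sequenced band's value by the fraction of its reads with an intron–exon junction. Present this as a provisional estimate beside the uncorrected value. PCR and cloning could shift the fraction in either direction, so the accuracy of the correction is uncertain.

7. Plot the values against time, marking any unsequenced point with appreciable background as an upper bound. Fit a rate directly from gel intensities only if the controls stay negligible throughout. Otherwise, report the provisional estimates and upper bounds.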